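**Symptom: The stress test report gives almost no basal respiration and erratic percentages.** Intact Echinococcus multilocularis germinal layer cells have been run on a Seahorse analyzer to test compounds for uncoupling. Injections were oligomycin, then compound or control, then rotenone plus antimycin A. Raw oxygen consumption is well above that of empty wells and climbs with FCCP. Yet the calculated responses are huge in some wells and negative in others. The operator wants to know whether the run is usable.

**Likely cause.** These cells can be unresponsive to rotenone plus antimycin A. The software labels everything remaining after that injection as non-mitochondrial, subtracts it, and divides by a tiny or negative number. A failure to fall leaves the mitochondrial share unknown and does not show that mitochondria are inactive.

**Check.** Compare the inhibitors with vehicle on your preparation, and test the same stocks on mammalian cells. This matters because only one laboratory has described the behavior.

**Remedy.** If the stocks work but the parasite cells do not respond, recover the run as follows.

1. Export the oxygen consumption rates (OCR) without the non-mitochondrial subtraction.
2. Take each well's readings just before and after the compound injection.
3. Calculate (OCR after − OCR before) / OCR before.
4. Compare with DMSO and FCCP on that plate, and repeat for at least three independent experiments, omitting the final injection.
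5. Confirm that compounds raising OCR also lower membrane potential, using TMRE fluorescence divided by aggregate area.

Retain the usual correction for any preparation that drops to a clear plateau.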